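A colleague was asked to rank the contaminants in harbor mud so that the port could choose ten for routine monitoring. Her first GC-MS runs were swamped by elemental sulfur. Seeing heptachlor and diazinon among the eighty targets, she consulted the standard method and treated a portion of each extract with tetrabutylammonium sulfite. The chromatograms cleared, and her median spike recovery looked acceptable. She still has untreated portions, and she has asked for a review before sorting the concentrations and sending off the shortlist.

The ranking should wait, because it depends on how well each compound survived cleanup. Despite its mild reputation, tetrabutylammonium sulfite can lose about half of some analytes while leaving the median respectable. That could push an important contaminant off the shortlist.

She presumably avoided copper because EPA Method 3660B warns that it degrades heptachlor, malathion, ethion and diazinon. That warning concerns fine powder. With coarse, activated, well-rinsed granules, she can expect roughly 85–90% recovery from solvent, including for those four. Granules are also less work and at least as gentle overall as sulfite. She should treat the reserved portions as follows.

1. Obtain high-purity copper granules of 10–40 mesh, about 0.4–2 mm.
2. Activate them in concentrated hydrochloric acid, then rinse three times each with ultrapure water, methanol and dichloromethane, in that order.
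3. Add about half a teaspoon at a time until fresh copper stays bright.
4. Refrigerate overnight, adding more if further darkening appears.
5. Process triplicate solvent spikes alongside, and add internal standard after cleanup. Percentage recovery is 100 × (treated response/internal standard response) ÷ (untreated response/internal standard response).
6. Run a treated blank, since phthalates and adipates introduced by either cleanup could wrongly enter the top ten.
7. Confirm recovery in a spiked harbor extract, subtracting the native amount, and check that the sulfur peak at m/z 64 and 256 is gone.

She should compare the cleanups by their 10th percentile recoveries and inspect every target, since granules also recover a few compounds poorly. If the four pesticides come out well below 80%, she should first check particle size, leftover acid and dose.

Lower surface area probably explains the gentleness, but rinsing and cold may contribute, so no step should be dropped. The evidence is limited to clean solvent, which makes the spiked harbor extract essential before she ranks anything.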